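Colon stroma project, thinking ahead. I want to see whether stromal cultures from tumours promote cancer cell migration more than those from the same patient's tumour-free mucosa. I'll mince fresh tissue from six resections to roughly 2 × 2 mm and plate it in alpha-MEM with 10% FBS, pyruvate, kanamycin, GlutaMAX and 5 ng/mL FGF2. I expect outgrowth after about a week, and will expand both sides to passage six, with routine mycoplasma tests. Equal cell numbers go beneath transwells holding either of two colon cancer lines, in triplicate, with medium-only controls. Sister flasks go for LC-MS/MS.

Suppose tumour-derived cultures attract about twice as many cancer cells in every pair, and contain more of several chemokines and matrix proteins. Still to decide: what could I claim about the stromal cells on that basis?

Pairing removes differences between patients, and both cultures receive the same medium, expansion and assay. The medium-only wells establish baseline migration. What remains is whether anything besides a property of the stromal cells could consistently double the response.

One candidate is cell number. Equal seeding does not guarantee equal numbers during the assay if one culture attaches or grows better. However, explaining the whole effect would require something like twice as many cells, or more if the response saturates. That is unlikely over a short transwell assay and is easily checked by an endpoint count.

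Another is what grows out of each tissue. Carcinoma cells and leukocytes are unlikely to persist in quantity through six passages in this medium, and marker staining can confirm that. Selection among stromal cells is more plausible. Tumours may contribute fibroblasts from deeper bowel layers than the mucosal sample does, and equal passage numbers need not mean equal doublings or senescence. These effects need not cancel. They limit any claim that the tumour reprogrammed otherwise identical cells, but the difference between the resulting cultures would still be real. Shared exposure to serum and FGF2 could just as well have narrowed the original difference.

Finally, proteins in cell lysates are not necessarily secreted, and their association with migration does not show that they cause it.

The supported claim is that stromal cultures derived from these colon tumours promote about twice as much migration of the tested cancer lines as patient-matched mucosal cultures, through diffusible factors, and that this difference is present after six passages and accompanied by higher levels of particular chemokines and matrix proteins. Those proteins are candidate mediators, to be tested by measuring them in conditioned medium and blocking them. Whether the cells behave the same way in the patient would require evidence from tissue.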